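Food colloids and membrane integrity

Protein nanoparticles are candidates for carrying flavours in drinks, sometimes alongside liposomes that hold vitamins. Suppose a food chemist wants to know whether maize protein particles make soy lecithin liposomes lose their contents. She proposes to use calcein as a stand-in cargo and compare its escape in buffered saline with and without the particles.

Measure release in NaCl-free sucrose as well as saline. A flat saline blank cannot exclude cooperation between salt and particles: fluid phosphocholine vesicles leak rapidly given both 10 nm citrate-stabilised gold and NaCl, but scarcely at all given either. For protein particles the question is unsettled, so allow for salt dependence.

Test one liposome batch in both osmotically matched media, with and without particles. Subtract each medium's blank and scale to the detergent maximum. Report both values by medium, describing release found only in saline as salt-dependent.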